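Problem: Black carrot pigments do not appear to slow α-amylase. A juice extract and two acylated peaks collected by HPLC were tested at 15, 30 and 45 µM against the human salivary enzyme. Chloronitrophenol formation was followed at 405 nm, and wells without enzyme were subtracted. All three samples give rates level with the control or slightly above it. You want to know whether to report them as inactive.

The telling detail is black carrot paired with a 405 nm readout. Even purified, these preparations can exaggerate product release and conceal inhibition, despite enzyme-free blanks. Labs report mixed results, so check yours by calorimetry. Inject enzyme once (5 nM final) into 1 mM substrate at 37 °C, with and without 100 µM pigment, and record until power returns to baseline. Rate equals starting substrate concentration × baseline-corrected power ÷ total heat. Repeat at your plate concentrations. If inhibition appears there only by calorimetry, rank the samples by calorimetry.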